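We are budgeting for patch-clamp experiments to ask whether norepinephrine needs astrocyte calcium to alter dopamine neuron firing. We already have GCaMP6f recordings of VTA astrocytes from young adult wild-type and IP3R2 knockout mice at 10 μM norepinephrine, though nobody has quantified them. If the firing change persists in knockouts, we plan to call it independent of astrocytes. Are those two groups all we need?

No, because leftover astrocyte calcium could still drive the change. Most knockout VTA somata may sustain a signal near a third of the height of normal oscillations. Evidence is slim, so check your recordings. Start with the wild types, which range from almost all responding to apparently unresponsive depending on the lab, for reasons still unknown. If yours respond, compare the genotypes' waveforms, maxima and areas over the minute after onset, using (F − F0)/F0 with an unchanging pre-drug F0. Also budget for astrocyte-specific α1 receptor knockdown, which addresses your question more directly.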